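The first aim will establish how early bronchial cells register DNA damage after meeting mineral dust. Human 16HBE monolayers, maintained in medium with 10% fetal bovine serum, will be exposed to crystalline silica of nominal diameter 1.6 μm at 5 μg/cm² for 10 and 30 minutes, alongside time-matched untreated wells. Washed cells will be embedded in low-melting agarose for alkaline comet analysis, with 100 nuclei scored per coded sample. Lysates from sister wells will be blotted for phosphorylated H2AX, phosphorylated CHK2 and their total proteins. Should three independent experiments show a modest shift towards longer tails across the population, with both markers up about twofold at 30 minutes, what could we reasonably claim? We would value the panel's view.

The first alternative a reviewer will raise is that you are measuring dying cells, since apoptosis produces both comet tails and phosphorylated H2AX. However, apoptotic fragmentation generally takes hours, and 5 μg/cm² is a modest dose, softened further by any serum present during exposure. Death would also tend to give a subset of heavily damaged nuclei among normal ones. To explain a modest shift across the population, most cells would have to begin dying almost together within half an hour, which is implausible. A membrane integrity reading in sister wells would document the point.

A second possibility is that particles surviving the wash are carried into the agarose and nick exposed DNA during processing. That could contribute to the tails, but it cannot phosphorylate H2AX and CHK2 in separately lysed wells. Those changes require kinase activity in the cells, so their agreement with the comets makes a processing artefact an unlikely main explanation.

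It is also fair to ask whether enough silica arrives in time. Quartz of this size settles at roughly 0.15 to 0.2 mm per minute, so much of it will cross a few millimetres of medium within 30 minutes. Your dose is roughly a million particles per cm², or several per cell, which fits a widespread response. Delivery will be less complete at 10 minutes, so a weak signal then would not establish a biological delay.

You could reasonably claim that, under these conditions, crystalline silica causes modest DNA damage and activates damage signalling in 16HBE cells within 30 minutes of addition. Describe the lesions as strand breaks or alkali-labile sites, since these assays do not specifically establish double-strand breaks. Claim damage at 10 minutes only if that time point itself differs from its control, and present the earliest positive time as an upper bound on onset. The mechanism, specificity to crystalline silica and persistence of the damage remain questions for later aims.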